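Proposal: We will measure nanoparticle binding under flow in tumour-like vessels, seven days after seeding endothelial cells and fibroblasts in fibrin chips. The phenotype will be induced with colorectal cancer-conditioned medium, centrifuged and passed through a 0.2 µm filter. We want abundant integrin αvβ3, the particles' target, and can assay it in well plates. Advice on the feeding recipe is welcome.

Review: Stray cancer cells colonising the gel would be the usual objection, but your filter removes them.

My concern is that you have a reason to maximise a treatment while needing its recipient to remain functional. Beyond some point, unwanted effects tend to outgrow the benefit. People who sonicate bacteria to make protein-synthesising extract meet this: too much energy leaves a less active extract, possibly by releasing interfering debris.

Your adjustable input is the conditioned fraction, and a plate assay will urge it upwards because wells have no lumens to lose. You could end up with plenty of target in vessels that particles cannot enter.

At half or more, conditioned medium distorts networks and makes perfusion unreliable, and at two-thirds the culture often pulls off the chamber walls. Please specify one-third, starting at 48 hours. Drop supplemental VEGF and FGF after 24 hours in all groups, as that is the schedule behind this dose, and keep other supplements at normal final strength. Add pilot arms retaining both factors, since some labs perfuse unconditioned networks that way. The limit is qualitative and rests on one cell line, so try a lower fraction too, and adopt one that changes vessel shape while reliably passing 70 kDa dextran on day seven.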